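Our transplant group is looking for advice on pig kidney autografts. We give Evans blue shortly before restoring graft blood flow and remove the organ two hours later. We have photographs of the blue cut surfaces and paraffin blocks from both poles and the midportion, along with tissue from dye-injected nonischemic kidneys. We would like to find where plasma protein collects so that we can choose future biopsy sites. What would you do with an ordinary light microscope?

I would choose the sites from an antibody map of albumin. In thin processed sections, Evans blue can remain obvious in blood yet be undetectable where it has leaked. Following the blue could steer your needle toward congested vessels and away from protein-filled tubules.

1. Obtain an antibody that recognizes pig albumin, and optimize peroxidase staining until nonischemic tissue shows just weak vascular and droplet signal.
2. Block endogenous peroxidase. Include graft sections without primary antibody and with chromogen alone to expose color caused by hemoglobin.
3. At each site and depth, calculate the percentage of tubules with albumin in the lumen or spread through the cytoplasm. Disregard vessels and small uptake droplets.
4. Compare this map with the gross photographs.
5. Examine a consecutive unstained section for blue red cells, which mark restored flow. A region lacking them may never have reperfused, so it cannot be declared healthy.

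This advice comes from sparse rat evidence. Confirm it on a few paired pig sections by looking for albumin in tubules that show no blue.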